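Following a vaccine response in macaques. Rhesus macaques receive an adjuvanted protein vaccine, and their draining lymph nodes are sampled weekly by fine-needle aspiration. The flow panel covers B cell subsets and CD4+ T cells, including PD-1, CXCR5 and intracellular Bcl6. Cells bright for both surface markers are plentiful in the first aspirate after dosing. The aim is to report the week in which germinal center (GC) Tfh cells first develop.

The usual first move is to pick the earliest week with PD-1^hi CXCR5^hi Bcl6-positive cells. That date may be premature. In influenza-draining mouse nodes, such cells precede GCs and have only intermediate Bcl6. The same gate becomes far brighter for Bcl6 as GCs mature, a change that percent positive conceals.

Keep gates and instrument settings constant, and record Bcl6 mean fluorescence intensity in naive, intermediate PD-1+ CXCR5+ and high-gate cells. Report these values together with (high − naive) / (intermediate − naive). A ratio near 1 suggests a stage preceding GC-Tfh. Count GC B cells in every aspirate, and confirm GCs by biopsy where feasible. Report the first week in which GCs are present and high-gate Bcl6 clearly exceeds the intermediate level.

Findings vary among laboratories, and the mouse pattern or timetable may not carry over to macaques. Test it in a pilot by plotting the ratio against GC B cell frequency, including a sample taken before vaccination to reveal existing GCs.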